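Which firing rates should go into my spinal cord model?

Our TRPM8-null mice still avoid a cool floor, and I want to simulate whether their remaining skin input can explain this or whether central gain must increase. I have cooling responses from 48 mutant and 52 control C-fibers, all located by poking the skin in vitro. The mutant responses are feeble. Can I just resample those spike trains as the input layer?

Not yet. Your 48 units could miss a strongly cold-responsive class comprising up to about 6% of fibers (3/48), even a mechanosensitive one. The model would then mistake missing input for increased central gain. In both genotypes, hold the skin at 33–35°C and search separately by moving ice just above the corium without contact, covering at least 100 mutant filaments. Record controlled cooling responses from whatever you find. Keep the poked sample for responder prevalence, and model ice-found fibers as a separate input over a range of low abundances, since ice favors strong responders.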